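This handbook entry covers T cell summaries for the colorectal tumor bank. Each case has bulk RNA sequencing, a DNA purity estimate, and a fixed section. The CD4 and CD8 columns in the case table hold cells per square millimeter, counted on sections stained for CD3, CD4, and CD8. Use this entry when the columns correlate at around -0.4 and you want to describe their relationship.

1. Identify the source of the values, because it determines which errors are possible. When similar subsets are estimated from bulk expression by linear-scale least squares, a few genes that are extreme in tumors can shift signal between them. There, r ≤ -0.3 calls for repeatedly removing each tumor's top signature gene from the whole dataset and refitting. These columns contain direct counts, so that mechanism cannot operate.

2. Keep the values and leave the subsets separate. No gene entered their calculation, so pruning the RNA data would change nothing. Densities also have no fixed total that would force one down as the other rises.

3. Complete the routine image review. Folds, necrosis, and poor segmentation can distort any cell count.

4. Plot CD4 density against CD8 density, using one point per patient. This shows whether a few cases or a staining batch account for the trend.

5. Report the correlation with its confidence interval as an inverse association between measured densities. Avoid claiming that one subset suppresses the other, since correlation cannot establish that.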